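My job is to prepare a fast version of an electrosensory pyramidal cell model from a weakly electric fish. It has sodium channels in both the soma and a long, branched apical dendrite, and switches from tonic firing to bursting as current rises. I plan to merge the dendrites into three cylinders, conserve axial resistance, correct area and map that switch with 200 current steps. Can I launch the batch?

There are two spiking regions here, with a stretch of cable between them that my procedure will shorten. Fixing the area won't lengthen it again. Reductions like this can drop a firing mode, probably because each region comes to follow the other too closely.

I can't say which way this cell would go. A shortened Purkinje model loses its tonic phase, while neocortical pyramidal models can lose their bursts, and sharing the name "pyramidal" settles nothing. I only suspect that the switch will move or vanish, leaving me with a map of my own reduction.

So the batch waits while I compare somatic and dendritic traces with the full model, on both sides of the switch, and vary dendritic length. If shortening costs a mode, I'll insert a single long, narrow, active compartment next to the soma. That can rescue a Purkinje model where added load can't, though I shouldn't assume it carries over to a fish. I'll fit its length at this model's axial resistivity, redoing the area correction, and test longer and shorter versions if bursts are missing, until both modes appear at the right currents.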